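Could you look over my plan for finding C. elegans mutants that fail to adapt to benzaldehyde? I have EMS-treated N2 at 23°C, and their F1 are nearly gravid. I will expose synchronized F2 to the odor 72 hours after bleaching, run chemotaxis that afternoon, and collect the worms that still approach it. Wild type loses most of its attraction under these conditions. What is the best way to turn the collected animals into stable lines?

Recovery from a behavioral screen depends on how fertile the animals are when you pick them. Around Day 4 of adulthood, hermaphrodites have largely spent their self-sperm. Screens at that age need young males, and can gain further offspring from 25 µM FUdR given between 48 and 72 hours after egg preparation and then withdrawn.

Your selection falls at 72 hours, which is Day 1 at 23°C. These worms have most of their self-brood ahead of them, so let them self-fertilize on ordinary plates. Recovery requires neither the drug nor males.

1. Bleach the gravid F1, keeping independent pools separate, and raise the F2 on seeded NGM with plenty of food.
2. Run the exposure and assay as planned, alongside exposed and unexposed wild type. Leave out sodium azide and collect responders promptly.
3. Put each responder on its own seeded plate and record its pool. Animals from one pool may carry the same mutation.
4. Check for larvae over the next two days. Some mutagenized worms will be sterile, so pick more than you need.
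5. Retest each line as synchronized Day 1 adults, with and without prior exposure. Many first-round picks will have reached the odor by chance, which makes this the most important filter.
6. Check movement and the unexposed response across several dilutions, so that you can distinguish failed adaptation from unusually strong attraction.
7. Freeze the confirmed lines and backcross them to N2, recovering the phenotype in the F2 each time.

A healthy selected worm should give you ample progeny to begin expanding its line within the week.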